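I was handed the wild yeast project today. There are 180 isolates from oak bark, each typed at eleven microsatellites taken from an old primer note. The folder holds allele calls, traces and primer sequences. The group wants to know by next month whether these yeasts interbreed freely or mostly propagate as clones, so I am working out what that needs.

Panels like this usually come from sequencing repeat-rich fragments and designing primers for each. Without a genome, one stretch of DNA can end up with two marker names. My eleven columns might therefore be fewer than eleven loci.

That matters because I will use r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), summed over locus pairs and calculated from distances between isolates at each locus. Overlapping markers stay together through meiosis, while permutation separates them, so they mimic clonality. With L equally variable markers, m perfectly redundant pairs contribute around m / [L(L−1)/2]. One pair would give me about 0.02. That is only arithmetic, so I should compare pruned and unpruned results myself. Neither clone correction nor more isolates would cure it.

Positions come first, then. If I can find an assembly, I will align the primers and group anything nested, overlapping or adjacent, remembering that separate contigs can still be linked. Otherwise, I will cross-tabulate alleles and run `pair.ia` in poppr on provisionally clone-corrected data. A constant size offset would suggest one repeat scored twice. A few standout pairs would only hint at linkage, so I would report dropping them as a sensitivity analysis.

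Next I will keep one marker per group, preferring clean scoring, then fewer missing calls, then diversity. Only then will I rebuild the multilocus genotypes, check that their accumulation curve flattens, and clone-correct. I will run `ia` with 999 permutations on the full and corrected sets and lead with the corrected one.

Afterward I will swap in each discarded partner, expecting the same answer. If significance needs both partners present, redundancy is the likely cause. If association survives pruning, mixed lineages or recent admixture could explain it, so I will test within lineages where I have enough isolates. Any ancestry claim should wait for genome-wide SNPs.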